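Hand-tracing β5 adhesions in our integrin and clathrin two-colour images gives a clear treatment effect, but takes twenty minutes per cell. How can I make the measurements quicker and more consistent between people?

I'd use a Fiji macro so that the only manual step is outlining the cell. Subtract background from β5 (start with a rolling ball radius of 50 pixels, larger than your adhesions), blur with a sigma of 1 pixel, threshold, and run Analyze Particles with a minimum of about 0.1 µm². Report adhesion area per cell area and the fraction overlapping a separately thresholded clathrin mask. Keep β5 regions that lack clathrin, since large β5 networks can be mostly clathrin-free.

Choose the threshold rule on controls and apply it to everything, using identical acquisition settings. Check it against ten to twenty traced cells from both conditions, blind the filenames, and save mask overlays to catch failures.

If uneven backgrounds defeat thresholding, train an ilastik or Labkit classifier on the β5 channel alone, so clathrin can't bias the segmentation.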